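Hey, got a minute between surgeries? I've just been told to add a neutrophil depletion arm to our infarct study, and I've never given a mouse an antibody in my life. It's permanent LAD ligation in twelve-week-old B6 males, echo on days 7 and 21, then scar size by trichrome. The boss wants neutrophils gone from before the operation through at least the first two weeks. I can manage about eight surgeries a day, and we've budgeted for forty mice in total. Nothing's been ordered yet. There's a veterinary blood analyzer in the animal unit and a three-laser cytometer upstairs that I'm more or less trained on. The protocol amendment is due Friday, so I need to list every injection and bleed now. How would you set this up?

I'd use anti-Ly6G (clone 1A8) plus anti-rat kappa (MAR 18.5). In B6 mice, 1A8 alone often depletes incompletely, with rebound within a week. Even the combination needs checking after infarction, so pilot it in six ligated mice, three per group. That leaves 17 per arm, or roughly 12 to 14 after losses, assuming all forty are available. Operate over five days, with both arms randomized within each day and analysis blinded.

With surgery as day 0, list 25 micrograms of 1A8 daily from day -2 through 14, and 50 micrograms of MAR 18.5 on alternate days from -1 through 13. That's 25 intraperitoneal injections, each in 100 microliters of sterile PBS. Controls get rat IgG2a isotype (2A3) plus MAR 18.5 on the same schedule. Order about 15 mg each of 1A8 and isotype and 25 mg of MAR 18.5, all low-endotoxin in vivo grade. Use a 27 to 30 gauge needle in the lower abdomen, and have the unit supervise your first few.

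List 25 microliter saphenous bleeds into EDTA on days -3, 0 (before surgery), 3, 7, 10 and 14, plus terminal blood on day 21. Check that 150 microliter total against local limits, and bleed after echo. Include analgesic injections and echo anesthesia too.

Use the cytometer with counting beads, since the analyzer can misclassify immature neutrophils. The injected antibody masks Ly6G, so surface staining will falsely suggest success. Instead, gate CD45-positive, CD11b-positive, Ly6C-intermediate cells negative for CD115 and Siglec-F, aiming for about 90% fewer than controls. Count CD115-positive monocytes in the same tubes, since they can rise during depletion and could alter healing themselves. Compare cells per microliter, because removing neutrophils inflates every other percentage. If possible, request six extra mice to count both populations in the infarct itself on day 2 or 3.

In case the pilot shows rebound, write in permission to double the doses or switch to a mouse IgG2a version of 1A8, with its own isotype control. That version can raise monocytes, though it may not in your model, so recheck both counts. If monocytes rise on either regimen, confirm the result with one that leaves them stable before drawing conclusions about neutrophils. Finally, B6 males are prone to rupture around days 3 to 7, and depletion can impair healing, so include twice-daily checks that week, humane endpoints and necropsy of every death.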